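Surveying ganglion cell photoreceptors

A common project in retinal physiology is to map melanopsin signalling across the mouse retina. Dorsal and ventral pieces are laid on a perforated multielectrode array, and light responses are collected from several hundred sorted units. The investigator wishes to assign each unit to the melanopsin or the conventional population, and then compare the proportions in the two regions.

Classify with two tests, and admit any unit that passes either. The traditional test, a 10 s light step under synaptic blockade, reveals only around a third of putative melanopsin cells. These are probably M1-enriched, and a spectral comparison detects a largely different group.

The spectral comparison comes first, in drug-free medium. Two stimuli are equated for both cone opsins but differ in melanopsin excitation, and even the weaker must transiently saturate rods. Each is shown ten times for 10 s, interleaved with 80 s dark intervals. A positive unit fires more to the stronger stimulus in the closing 5 s or subsequent 10 s (p < 0.0025), with no corresponding excess in the initial 0.5 s.

Transmission is then blocked with 80 µM DNQX and 130 µM DL-AP4. Once flash responses have gone, peak firing to ten bright 460 nm steps is tested against baseline at the same threshold.

Assignments remain provisional, as perhaps a third may be false and findings vary among laboratories. Verify the thresholds locally in melanopsin-knockout retina before comparing regions.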